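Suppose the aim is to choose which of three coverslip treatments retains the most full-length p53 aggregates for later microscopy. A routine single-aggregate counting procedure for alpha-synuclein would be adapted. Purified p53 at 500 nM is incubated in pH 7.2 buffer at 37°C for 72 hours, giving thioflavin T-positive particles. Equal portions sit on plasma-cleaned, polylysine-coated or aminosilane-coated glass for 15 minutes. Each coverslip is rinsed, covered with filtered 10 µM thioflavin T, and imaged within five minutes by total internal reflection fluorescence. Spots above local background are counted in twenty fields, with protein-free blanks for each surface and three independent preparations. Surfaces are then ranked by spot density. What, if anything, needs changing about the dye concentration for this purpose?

Let's see whether 10 µM could be too little, given that the procedure comes from alpha-synuclein. It's a twentyfold excess over the starting p53, and more after rinsing, so depletion isn't a concern. The p53 aggregates may be dimmer than synuclein fibrils, but we already know they're thioflavin T-positive, and every surface receives the same material.

Could it be too much, then? With an evanescent field about 100 nm deep, a diffraction-limited spot holds a few dozen free dye molecules at that concentration. Each is hundreds of times dimmer than a bound one, so together they contribute less than a single bound molecule. Dye particles could masquerade as aggregates, but the solution is filtered, and any that remain or form on a coating would appear in that surface's blank.

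I'd also wonder about the dye altering aggregation or attachment. But it arrives after the 72-hour incubation, the adsorption and the rinse, so retention has already been decided, and imaging follows within five minutes.

The surfaces do differ in charge, though. Thioflavin T is cationic, so it may adsorb more to plasma-cleaned glass than to the amine coatings. Counting against local background handles an even glow, and the blanks reveal false spots. A noisier background could still hide the faintest particles, which blank counts wouldn't tell us. That would show in the images you're already collecting, as spot intensities crowding the detection limit on one surface. Lowering the dye isn't an obvious remedy, since it could dim the aggregates too.

So I'd keep 10 µM on all three surfaces. If their background noise does differ, just confirm that the ranking holds when you count only spots bright enough to be detected on all three.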